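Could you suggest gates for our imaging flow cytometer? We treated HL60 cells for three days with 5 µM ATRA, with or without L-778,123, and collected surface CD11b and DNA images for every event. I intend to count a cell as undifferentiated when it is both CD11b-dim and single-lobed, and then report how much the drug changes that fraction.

HL60 cells kept in L-778,123 can be CD11b-dim and single-lobed while still differentiating, because the drug suppresses both features. Your double gate would mislabel them.

Decide by Day 3 RT-qPCR for ITGAM, ITGB2 and JAML, using a stable reference. If these follow the ATRA control and clearly exceed untreated and drug-only levels, the program is running. Confirm by washing both agents from parallel cultures at 24 hours, then testing surface CD11b and respiratory burst on Day 3. Expect both to develop without lobes, and keep nuclear shape out of the gate.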